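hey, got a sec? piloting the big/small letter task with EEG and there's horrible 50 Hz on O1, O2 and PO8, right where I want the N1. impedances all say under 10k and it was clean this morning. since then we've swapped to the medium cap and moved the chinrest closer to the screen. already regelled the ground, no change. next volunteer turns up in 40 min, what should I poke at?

My best bet is poor contact or a bad lead at the back of the medium cap, since three neighbouring channels point to something local. Leaning into the chinrest can lift the cap there or tug the wires. Next likeliest is that the move put those leads near the monitor or its power cable.

Take five minutes to separate the two. With someone capped, watch the raw trace while they sit back in this morning's position, then lean forward without touching the rest, then settle into it. Noise throughout suggests the cap, noise that grows near the screen suggests pickup, and noise only on the rest suggests posture or coupling through its frame.

For contact, press gently on each electrode and recheck impedances with their chin on the rest. Part the hair, regel, and aim for under 5k and similar to the reference, because mismatch lets mains through. Snug the back down with elastic netting or a bandage. If that fails, reseat the connector and wiggle each lead. A jumping trace suggests a broken wire, so use a spare electrode or this morning's cap if it fits.

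For pickup, put the chinrest back, bundle the leads, and route them and the amplifier away from mains cables and power bricks. Unplug nearby chargers and lamps one at a time, and insulate any metal on the rest that touches skin. If the viewing distance changes, rescale the letters to keep the intended visual angle.

Stop at 25 minutes and go back to as much of this morning's setup as you can. If it's still there, run the pilot anyway, provided nothing is clipping. A 30 Hz low-pass offline, plus a notch or ZapLine if needed, usually leaves a usable N1. Get PO7, P7 and P8 as clean as possible as backups, and record a minute of rest first to check that filtering does the job.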